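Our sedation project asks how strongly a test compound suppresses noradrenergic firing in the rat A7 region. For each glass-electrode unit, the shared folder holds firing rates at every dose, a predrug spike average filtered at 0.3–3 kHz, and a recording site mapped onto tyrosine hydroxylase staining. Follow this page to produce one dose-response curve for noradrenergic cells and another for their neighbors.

1. Settle group membership first, because width cutoffs admit slow ordinary spikes and notch requirements lose likely noradrenergic cells, distorting both curves.
2. Orient each predrug peak upward. Divide onset-to-trough time (D3) by the time from onset to the post-peak zero crossing (D2), which exposes a delayed trough regardless of overall width.
3. Shortlist ratios above about 1.7. This threshold is tentative, so move it to your histogram's gap, and never force a split.
4. Fit shortlisted cells lying among stained neurons as putative noradrenergic, and fit the rest separately, because shape alone overcounts.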